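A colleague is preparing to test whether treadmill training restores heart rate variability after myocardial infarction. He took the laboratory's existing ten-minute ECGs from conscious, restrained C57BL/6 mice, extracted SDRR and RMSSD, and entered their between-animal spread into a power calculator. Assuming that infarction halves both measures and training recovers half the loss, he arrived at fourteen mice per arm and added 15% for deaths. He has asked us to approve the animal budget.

The budget should wait, because it assumes a deficit that these mice may never show. C57BL/6 variability is already near its floor during restraint, and infarction scarcely lowers it. Training would have no measurable loss to restore, and larger groups would not create one.

He should cost the experiment with C57BL/6 × 129 F1 hybrids. They begin some three to four times higher and decline by about 60–80%, ending near the C57BL/6 level.

That pattern has not appeared consistently across laboratories, so he needs to verify it. He should collect ten-minute ECGs from a few identically acclimatised mice of both backgrounds and require a severalfold hybrid advantage. The advantage should disappear ten minutes after intraperitoneal atropine (0.5 mg/kg) and propranolol (1 mg/kg).

He can then redo the calculation with the hybrid spread, a conservative infarction effect and partial recovery. A sham arm is needed to establish the deficit before training begins.

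Finally, the death allowance must rise to about half. Each infarcted arm of seven males and seven females would need about 18 males and 14 females at the outset.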